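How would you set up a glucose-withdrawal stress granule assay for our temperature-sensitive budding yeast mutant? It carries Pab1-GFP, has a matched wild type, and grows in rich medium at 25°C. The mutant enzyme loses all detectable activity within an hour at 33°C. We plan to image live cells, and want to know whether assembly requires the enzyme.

Your control will have to share the inactivation step, so I would first ask whether that step could produce the defect you are looking for. When it does, both groups decline and the mutation's contribution disappears from view. That is the trouble with an hour at 37°C, which can suppress granules even in wild type, and why shifts to that temperature are kept to about 10 minutes.

Your enzyme, though, is off at 33°C, and an hour there is compatible with granule formation. An ordinary hour-long hold will do. Grow both strains to mid-log phase, shift them to 33°C for the hour, then wash into equally warm medium with or without glucose. Image after 10 minutes, and score at least 100 cells blind in each of three biological replicates.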